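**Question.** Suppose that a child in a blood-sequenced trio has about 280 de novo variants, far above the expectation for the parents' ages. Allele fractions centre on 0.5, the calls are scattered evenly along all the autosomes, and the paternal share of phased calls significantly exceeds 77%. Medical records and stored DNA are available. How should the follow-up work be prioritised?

**Model answer.** Novelty here is inferred from absence in a reference specimen, which fails if the specimen has lost what was transmitted. A deletion in a parent's dominant blood clone does this, making inherited variants appear new, with convincing allele fractions and one-sided phasing.

However, a deletion can hide only variants within its boundaries, so its false calls occupy one region. These calls cover every autosome evenly, which a regional loss cannot explain. The excess can be interpreted in the usual way, with no need to resample the parents.

The paternal bias suggests an origin in the father's germline, and the allele fractions give no sign of postzygotic mutation. First examine the mutational signatures, then review his records for chemotherapy before conception and search his genome for biallelic DNA repair defects.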